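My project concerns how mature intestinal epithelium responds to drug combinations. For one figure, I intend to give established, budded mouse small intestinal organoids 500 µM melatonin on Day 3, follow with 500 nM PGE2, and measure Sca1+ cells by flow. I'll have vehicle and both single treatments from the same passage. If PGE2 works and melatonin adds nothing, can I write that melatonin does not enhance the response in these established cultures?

Yes, that would be the right reading.

A Day 3 negative misleads when it is used to discard a compound from a general search for PGE2 enhancers. Melatonin does enhance when given to these organoids on Day 1, and a working PGE2 control cannot reveal that missed effect, because PGE2 induces Sca1+ cells at both ages.

You are asking about mature epithelium, however, so established organoids are the material you should be testing. A lack of enhancement there answers your question whatever its cause. Dosing younger cultures would answer a different one.

Run your four groups in three independent cultures, keeping exposure times and harvest age matched. Gate on live single cells and confirm that PGE2 raises the Sca1+ fraction above vehicle. Then check whether the combination's increase is greater than the sum of the two single-treatment increases. You should expect that it won't be.

In that case, write that 500 µM melatonin added on Day 3 did not enhance PGE2 induction of Sca1+ cells in established organoids, and use the figure as planned.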